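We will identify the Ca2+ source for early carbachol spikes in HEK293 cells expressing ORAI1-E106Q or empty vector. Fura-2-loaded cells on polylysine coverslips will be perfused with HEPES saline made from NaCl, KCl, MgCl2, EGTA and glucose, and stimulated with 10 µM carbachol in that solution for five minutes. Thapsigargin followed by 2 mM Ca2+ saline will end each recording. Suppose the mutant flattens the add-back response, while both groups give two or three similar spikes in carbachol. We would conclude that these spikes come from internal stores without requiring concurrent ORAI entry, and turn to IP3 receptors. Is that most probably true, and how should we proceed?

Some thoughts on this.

The mutant alone would leave some doubt. ORAI1-E106Q is a strong dominant negative, but a flat add-back response in a global Fura-2 measurement does not exclude a small local influx, and carbachol could open channels that thapsigargin does not. If stimulation took place in calcium-containing saline, these would be serious alternatives.

The stimulation solution, however, contains EGTA and no added calcium. Free extracellular calcium should therefore be far too low to support appreciable entry through ORAI or any other channel. The cells do pump calcium out during each spike, and in a still, unbuffered bath some could be recaptured, particularly beneath a dense monolayer. Here EGTA binds that calcium and perfusion removes it, making recycling an implausible source. Sodium can permeate ORAI channels when divalent ions are absent, but ordinary millimolar magnesium suppresses that current and remains largely free in EGTA.

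The time course also fits. HEK293 cells have endogenous muscarinic receptors coupled to phospholipase C, and SERCA can return enough released calcium to the ER to support a few spikes while extrusion gradually drains the cell. Two or three spikes in five minutes are thus unsurprising. Chronic mutant expression could have lowered the starting store content, but similar responses in both groups argue against a large deficit. The flattened add-back independently shows that the construct works.

The conclusion is very probably true: these early spikes come from internal stores and do not require concurrent ORAI entry. The experiment can proceed as planned, followed by the IP3 receptor work. A direct next test is the same protocol in HEK293 cells lacking all three IP3 receptors, where the spikes should disappear and then return on receptor re-expression.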